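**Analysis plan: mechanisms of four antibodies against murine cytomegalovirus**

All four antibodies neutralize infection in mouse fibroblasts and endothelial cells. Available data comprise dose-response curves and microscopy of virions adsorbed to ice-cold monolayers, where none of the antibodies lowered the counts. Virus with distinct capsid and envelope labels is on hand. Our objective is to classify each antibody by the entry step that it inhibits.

**Primary endpoint.** Classification will require particle counts at 37°C, because cold counts may capture only tethering and conceal even a twofold loss of stable attachment.

**Samples.** Virus preincubated for two hours at 37°C with buffer, neutralizing antibody or isotype control will supply parallel cold, warm and infectivity assays. Warm inoculation will last 20 minutes, followed by 100 minutes in treatment-matched medium before fixation. No protease will be used.

**Calculations.** For each cell type, A will be the antibody-to-control ratio of total particles per cell. P will be the equivalent ratio for the fraction of capsids without envelope signal. Relative infection far below A × P will be flagged as partly unexplained.

**Decision rules.** Given normal cold binding, low A will suggest defective stable attachment. We will assign a penetration block alone only when A is near one and P is low. Mixed effects will be reported as such.

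**Limitations.** Temperature-dependent discrepancies have little supporting evidence so far. Early time points will help distinguish degradation from reduced attachment.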